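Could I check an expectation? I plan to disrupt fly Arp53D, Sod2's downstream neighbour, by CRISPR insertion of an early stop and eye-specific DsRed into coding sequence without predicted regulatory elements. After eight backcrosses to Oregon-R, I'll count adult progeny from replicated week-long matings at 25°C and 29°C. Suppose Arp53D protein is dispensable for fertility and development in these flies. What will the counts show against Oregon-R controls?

Let's draw Sod2, then Arp53D downstream with our stop and DsRed inside it. We've assumed that losing the protein costs nothing, so any difference in progeny must come from something else we brought along.

Could we have disturbed Sod2? That would matter, since severe loss of mitochondrial superoxide dismutase cripples flies. But we're cutting outside that gene, in sequence with no predicted regulatory role, and adding a marker driven mainly in the eye. We would need a sizeable unintended deletion or substantial silencing to move progeny counts. Neither is likely from a clean insertion, and routine sequencing across the junctions will check its structure.

Next we draw the flanking chromosome. Eight backcrosses through females remove nearly all unlinked donor DNA but leave very roughly ten centimorgans on each side. That stretch would have to carry a variant with an appreciable effect on fertility or survival. This is possible, but nothing here suggests one.

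So we expect about the same number of adult progeny from the disrupted line as from Oregon-R at each temperature. The totals may shift between 25°C and 29°C, probably downward with heat, but both genotypes should move together.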